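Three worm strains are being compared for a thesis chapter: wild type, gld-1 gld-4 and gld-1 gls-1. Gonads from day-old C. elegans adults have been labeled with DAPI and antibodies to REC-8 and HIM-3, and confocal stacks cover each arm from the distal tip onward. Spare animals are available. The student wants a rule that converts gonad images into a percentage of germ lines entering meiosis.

Most people would first count HIM-3-positive gonads. Yet staining requires both entry and detectable protein, so, ignoring background:

Fraction stained = fraction entering × probability of detection given entry.

Losing RNA regulators can drive the last term to zero. In gld-1 gls-1, cells enter without detectable HIM-3, so that count says nothing about entry. The rule therefore needs independent readouts. Stain for phospho-SUN-1, count gonads with envelope signal across nuclei beyond a boundary where nucleoplasmic REC-8 drops and crescents appear, and divide by all gonads scored. This failure is known from one allele combination, so check both markers in the other mutant.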